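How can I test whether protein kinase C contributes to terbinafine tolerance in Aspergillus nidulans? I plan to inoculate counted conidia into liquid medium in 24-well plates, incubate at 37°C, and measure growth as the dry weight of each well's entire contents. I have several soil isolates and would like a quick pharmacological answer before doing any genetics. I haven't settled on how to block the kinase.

Best answer: People will warn you that hyphal clumps spoil optical readings, but weighing the whole culture takes care of that.

Think instead about the fact that your blocker and your antifungal will spend the entire incubation together. Such experiments assume that each substance goes on behaving as it does alone. If they interfere, growth is better than it should be, and the blocked protein appears not to matter. You could abandon the genetics because of an unlucky choice of bottle.

The tempting bottle is cercosporamide, for its relative selectivity. In Candida albicans, though, it can miss Pkc1's role with terbinafine while detecting it with fluconazole and fenpropimorph, which attack the same pathway. Hypersensitive mutants are reportedly protected by it, so an inactivating interaction is probably involved. Staurosporine does reveal the effect. This rests on little direct evidence, and I wouldn't assume that it holds in your mould, but it is enough to guide a first choice.

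Start with staurosporine alone, in twofold steps. The yeast range of about 5 to 1,000 ng/mL is only a starting point. Select the highest dose leaving about 90% of the dry weight, run terbinafine gradients with and without it, and express each against its own terbinafine-free control. Sensitisation would justify the genetics, which you'll need because staurosporine has many targets.

If nothing shifts, examine the inhibitory terbinafine concentrations for heavier growth with the blocker, and see whether it rescues a hypersensitive strain, should you have one. Either sign means that you need another inhibitor for this drug.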